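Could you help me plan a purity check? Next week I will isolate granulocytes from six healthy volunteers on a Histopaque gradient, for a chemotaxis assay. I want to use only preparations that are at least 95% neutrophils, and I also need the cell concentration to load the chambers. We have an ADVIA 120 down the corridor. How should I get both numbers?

Going by the printout, you could discard good preparations for monocyte contamination they do not have. Human neutrophils give a weaker peroxidase signal after Histopaque separation, so the ADVIA 120 calls some of them monocytes, even in nearly pure granulocytes. Its total leukocyte count is unaffected by that swap, so use it for the concentration. For purity, make a cytospin of the same suspension, apply a Pappenheim stain and identify several hundred cells under the microscope, where recognition does not depend on peroxidase. Apply your 95% threshold to the slide count.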